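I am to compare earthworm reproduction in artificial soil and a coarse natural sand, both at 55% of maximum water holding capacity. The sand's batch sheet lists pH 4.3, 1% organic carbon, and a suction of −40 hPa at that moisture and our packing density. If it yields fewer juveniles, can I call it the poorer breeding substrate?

I'm applying one material's rule to another, which can hide real differences, much as other dyes' bleaching laws misdescribe the stain DAPI. For that to mislead me, the percentage must represent different water availability in the two soils. Often it does: natural soils can need 65–80% to reach the suction that artificial soil has at 55%, and worms otherwise go short.

But that suction is about −40 hPa, exactly what this sand provides. The mismatch is absent. I'll prepare both at 55% and replace evaporated water by weight as usual. A clear shortfall would mean that the sand is poorer for these worms, without identifying which property is responsible.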